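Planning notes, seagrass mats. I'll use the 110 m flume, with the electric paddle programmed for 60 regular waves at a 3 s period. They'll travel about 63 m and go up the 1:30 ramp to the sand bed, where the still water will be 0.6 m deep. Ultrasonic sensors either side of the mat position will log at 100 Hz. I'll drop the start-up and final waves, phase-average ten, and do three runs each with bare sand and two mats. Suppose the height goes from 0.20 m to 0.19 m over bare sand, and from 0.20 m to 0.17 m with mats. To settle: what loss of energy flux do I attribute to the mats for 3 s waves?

Let's start with flux, which is wave energy times group velocity. With the same depth and period at both sensors, group velocity cancels and we can compare squared heights. Bare sand transmits 0.95 squared, or about 90%, and the mats run transmits 0.85 squared, or about 72%.

Could the period have changed on the way? The ramp alters wavelength and height, but a steady wave train keeps its frequency, because crests cannot accumulate. An electric paddle should hold its timing closely, and we have dropped the transients. Even a small offset would cancel from our ratio, and the 100 Hz records give us the actual period for phase-averaging.

We should also consider wave shape. These waves are roughly 7 m long in 0.6 m of water, so they will carry harmonics, and some reflection is likely. Either can alter local height without dissipating energy. But the bare runs share the ramp, sensor positions and incoming waves, so they capture most of that. To erase our result, the mats would have to shift the pattern by a full 2 cm, which is unlikely for a porous canopy. Comparing surface variance is an easy check.

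So we attribute to the mats an extra loss of about 18% of the incoming energy flux, from 28% total minus 10% background. Expressed relative to what bare sand transmits, that is about 20%. With an incoming flux of roughly 100 W per metre of crest, the extra loss is roughly 19 W per metre for these 3 s waves.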